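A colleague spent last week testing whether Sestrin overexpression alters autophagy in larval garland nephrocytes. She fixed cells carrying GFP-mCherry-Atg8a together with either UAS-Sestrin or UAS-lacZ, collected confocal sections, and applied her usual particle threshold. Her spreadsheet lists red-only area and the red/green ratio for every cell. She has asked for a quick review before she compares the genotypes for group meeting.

In garland nephrocytes, this reporter gets fainter as autophagy increases, most likely because it is broken down very quickly. Large, scorable autophagosomes do not build up, and the remaining mCherry may include aggregates of cleaved tag. Neither spreadsheet column is therefore dependable, and thresholding could put the genotypes in the wrong order.

She can reuse the images if acquisition was identical and the cells lie between background and saturation. She should drop the threshold, outline complete cells in equivalent sections, and obtain mean green intensity less background. After averaging consistently chosen cells per animal, she should divide by the average of the lacZ animals. Each larva supplies one data point, and a drop below one points to more autophagy with Sestrin.

Not every lab sees this behavior. She should test it with Tor RNAi, expecting weaker GFP, and Atg5 RNAi, expecting stronger GFP, at matched driver, temperature and UAS dose. Since Sestrin inhibits TOR signaling, altered synthesis or cell size could also contribute, so a firm claim needs electron micrographs showing autophagic vesicles.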